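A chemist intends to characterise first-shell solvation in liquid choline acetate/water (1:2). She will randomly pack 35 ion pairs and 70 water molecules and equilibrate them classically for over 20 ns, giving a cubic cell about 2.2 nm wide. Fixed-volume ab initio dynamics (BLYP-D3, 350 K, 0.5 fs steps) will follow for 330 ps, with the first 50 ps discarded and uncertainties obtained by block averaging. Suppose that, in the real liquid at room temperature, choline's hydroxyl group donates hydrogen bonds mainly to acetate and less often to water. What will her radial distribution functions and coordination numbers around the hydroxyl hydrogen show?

Could the small cell, short run or raised temperature reverse the real preference? The first shell ends near 2.5 Å, well inside the 11 Å half-width of the cell. Long classical equilibration mixes the liquid, and 280 ps across 35 hydroxyl groups gives reasonable local statistics, helped by faster exchange at 350 K. The extra heat will broaden the peaks, and BLYP-D3 may shift the populations somewhat, but neither is likely to overturn the advantage of a charged carboxylate over neutral water as an acceptor. There are also 70 oxygens of each kind, so the peak heights can be compared directly.

Her results should therefore reproduce the real ordering. The distribution from hydroxyl hydrogen to acetate oxygen will have a tall, sharp first peak at roughly 1.7 Å, and that to water oxygen will have a smaller one at roughly 1.8 Å. Integration to the first minima will give coordination numbers summing to about one, with acetate providing the majority and water a smaller but clear share.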